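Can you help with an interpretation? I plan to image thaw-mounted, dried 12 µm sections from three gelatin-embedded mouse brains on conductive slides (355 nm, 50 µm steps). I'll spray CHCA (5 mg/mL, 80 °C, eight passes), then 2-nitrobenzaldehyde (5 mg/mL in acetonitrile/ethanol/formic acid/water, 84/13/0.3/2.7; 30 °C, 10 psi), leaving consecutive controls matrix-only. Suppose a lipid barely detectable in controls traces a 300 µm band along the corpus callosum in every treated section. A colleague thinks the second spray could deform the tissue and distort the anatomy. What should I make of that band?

Let's follow the lipid from the section to the detector. It starts in a 12 µm slice that is dried onto the slide and then coated with CHCA. Could the second spray deform that? A fine, mostly acetonitrile mist evaporates quickly and has little opportunity to swell adherent tissue. To invent a band six pixels wide, we'd need displacement of roughly hundreds of micrometres, which should be visible optically and would hardly follow the same tract in three brains.

Next, the solvent can redissolve the lipid and carry it into the matrix crystals, or sideways. Without pooling, we'd roughly expect movement of tens of micrometres, enough to soften an edge by a pixel or so. Heavier wetting would smear the signal across boundaries or into the gelatin. A width of 300 µm is reasonable for the mouse corpus callosum itself, so the band needs no spreading to explain it.

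Finally, the laser desorbs and ionizes only a small fraction of the lipid. Rewetting can improve extraction, and 2-nitrobenzaldehyde photochemistry can change ionization, so a faint control signal doesn't mean the lipid was scarce. The reagent can also add 133.02 Da to primary amines such as those of phosphatidylethanolamine and phosphatidylserine. That could change the name we give the peak, though its location would still be real. Finding the same accurate mass in the controls favors an enhanced native lipid, and we can check with MS/MS and a look for a parent 133.02 Da lower.

We should read the band as a real white-matter-associated lipid signal made visible by the treatment. Deformation is an unlikely explanation, and an overlay on the same section's optical or myelin-stained image should answer your colleague. The gain over controls reflects better detection and doesn't measure a change in lipid abundance.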